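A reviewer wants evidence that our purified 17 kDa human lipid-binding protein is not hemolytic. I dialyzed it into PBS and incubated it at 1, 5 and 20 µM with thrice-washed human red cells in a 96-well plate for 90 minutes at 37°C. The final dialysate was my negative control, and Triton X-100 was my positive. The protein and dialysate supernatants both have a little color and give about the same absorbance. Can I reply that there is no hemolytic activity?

Your dialysate contains essentially no protein, and its supernatant has color. Dialysate matches the salts well, but washed erythrocytes can lyse noticeably in PBS alone over an incubation like yours. Albumin reduces that loss, and your protein might too. Equal readings could thus mean either that it does nothing or that it replaces spontaneous lysis with lysis of its own. For now, you can claim only that lysis did not exceed the dialysate control.

Here is how to get an answer for the reviewer.

First, dissolve bovine serum albumin (BSA) in that dialysate to give final concentrations of 1, 5 and 20 µM. These wells will define 0%, which is the essential repair. BSA is about four times heavier than your protein, so also prepare equal-mass controls at 0.017, 0.085 and 0.34 mg/mL.

Next, put your protein, both BSA series, dialysate and Triton on one plate with the same cells. Measure supernatant hemoglobin at the start and at 90 minutes.

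Then work out each dose against each of its BSA matches:

% hemolysis = 100 × (A_protein − A_BSA) / (A_Triton − A_BSA).

Give the dialysate value separately. Its excess over BSA, as a share of full lysis, approximates what your first analysis would miss. A few percentage points matter when customary limits are 2–5%. No typical gap has been established, so rely on the one you measure.

Also inspect the BSA wells. A large increase from the starting sample calls for fresher cells, a shorter incubation or a BSA titration. If you resort to albumin as a carrier throughout, retain a carrier-free test, because it can sequester some lytic agents.

Finally, if your protein sits slightly above BSA, see whether the difference grows with dose and holds against a second inert protein or a binding-inactive mutant. It may simply be less protective. If it matches stable BSA controls throughout, tell the reviewer that no hemolysis was detectable relative to matched albumin up to 20 µM.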